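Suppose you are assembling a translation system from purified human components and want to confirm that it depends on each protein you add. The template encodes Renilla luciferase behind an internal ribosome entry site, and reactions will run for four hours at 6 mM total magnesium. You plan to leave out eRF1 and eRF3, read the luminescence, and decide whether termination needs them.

**Would a bright signal prove contamination?**

No. In this kind of system, omitting both factors only slightly lowers activity, even though termination is impaired.

**Where does the defect show?**

Some luciferase moves into slower, RNase-resistant bands, probably because ribosomes read past the stop codon.

**What should you do?**

Results differ between labs, so test your own mixture. Translate N-terminally tagged luciferase with and without the factors, and split each reaction between luminometry and a Western blot. If activity collapses, keep that assay. If it persists with shifted bands, score the shift. If neither changes, measure peptide release and test for contamination.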